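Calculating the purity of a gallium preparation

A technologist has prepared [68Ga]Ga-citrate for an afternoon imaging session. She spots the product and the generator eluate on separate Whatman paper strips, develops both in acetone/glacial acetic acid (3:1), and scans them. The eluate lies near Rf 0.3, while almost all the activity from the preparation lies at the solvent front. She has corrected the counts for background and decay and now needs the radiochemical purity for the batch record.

Paper can overstate purity when developed in aqueous acetate, because free gallium may split between Rf 0.2 and 0.95, partly hiding beneath the product. The remedy there is iTLC-SG. Laboratories differ on this behaviour, so check your own system with eluate alone.

Here the solvent is acetone/acetic acid, and the eluate stays well behind the product. The technologist should therefore keep her paper method, divide the scan between the two positions, and calculate purity (%) = 100 × product counts / total counts. Colloid is checked as usual, at the origin of an iTLC-SG strip developed in acid-citrate-dextrose.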